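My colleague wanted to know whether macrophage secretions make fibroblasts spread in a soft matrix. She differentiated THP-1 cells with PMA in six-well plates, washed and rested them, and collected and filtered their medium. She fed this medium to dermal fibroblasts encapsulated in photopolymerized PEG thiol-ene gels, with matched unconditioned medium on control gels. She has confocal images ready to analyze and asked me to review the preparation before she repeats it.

Her preparation is appropriate. Differentiating THP-1 cells on plastic becomes a concern when they are subsequently detached and mixed into a precursor that is cured by radicals. They can then survive poorly, even under conditions that monocytes withstand. For that design, the default is to encapsulate monocytes and afterward apply 200 nM PMA for 72 hours. Findings differ among labs, so anyone embedding these cells should confirm the benefit with live/dead counts.

Here, only filtered medium reaches the gels. The macrophages stay on the plastic where they matured and never undergo detachment, curing, or encapsulation. Moving their differentiation into a gel would protect them from nothing and could change the secretions she wants to examine.

She should repeat the preparation as written, keeping macrophage numbers, medium volume, and collection time consistent. Thorough washing remains useful because residual PMA could act on the fibroblasts. She can then measure spreading among live fibroblasts and compare the conditioned and control gels as planned.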